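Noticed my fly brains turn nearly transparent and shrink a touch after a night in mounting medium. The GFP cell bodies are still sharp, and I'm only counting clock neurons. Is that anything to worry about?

No, that's normal. Mounting medium clears the tissue by matching its refractive index more closely, and draws out some water, which causes the slight shrinkage. Neither changes the number of clock neurons, and sharp GFP cell bodies mean you can go ahead and count.

Work through the z-stack at about 1 micron steps, since tightly packed cells can merge in a maximum projection. Keep the slides sealed, flat and dark at 4°C, with spacers under the coverslip so the brains aren't squashed. Shrinkage would only matter if you later measured cell size or projection length, in which case give every group the same time in the medium.

Cleared brains can be hard to find, so circle their positions on the underside of the slide.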